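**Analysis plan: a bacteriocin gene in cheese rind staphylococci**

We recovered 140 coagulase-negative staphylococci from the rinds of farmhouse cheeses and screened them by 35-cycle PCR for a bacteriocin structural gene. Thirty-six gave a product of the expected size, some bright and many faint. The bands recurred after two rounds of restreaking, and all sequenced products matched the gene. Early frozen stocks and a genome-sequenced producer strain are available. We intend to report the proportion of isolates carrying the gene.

The telling detail is the many faint bands among isolates taken from a dense mixed community. They may reflect template a thousand to millions of times below carrier level. Such template gives a correct Sanger read and can remain detectable after five single-colony passages. We will therefore count a carrier only when it has roughly one or more copies per genome, or the gene appears in its genome sequence.

1. We will extract DNA from the earliest purified culture of every positive, whatever its band intensity.
2. We will run triplicate qPCRs for the target and single-copy *tuf* with equal DNA inputs. Each plate will include the producer strain, a noncarrier and an extraction blank.
3. We will examine melting curves and regress Cq on log10 template for each assay's dilution series, giving E = 10^(−1/slope).
4. We will calculate R = E_target^ΔCq_target / E_tuf^ΔCq_tuf, defining each ΔCq as producer minus isolate.
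5. We will plot log R and look for clusters. Values near 1 will support carriage, allowing for shifts from plasmid copy number. Values around 0.001 or lower, about ten or more cycles late, will be classed as trace signals. Intermediate values will prompt tests of several colonies for mixture or gene loss.
6. We will repeat qPCR across five passages. Stable carriers should hold their level, while traces should fluctuate far below it or disappear.
7. Because these boundaries are unvalidated and draw on evidence from one gene family, we will sequence genomes from each cluster and all ambiguous isolates. We will require recognizable flanking sequence and depth comparable to or above the chromosome's. We will also search raw reads, since assemblies can omit plasmids.

Prevalence will be the number of confirmed carriers divided by 140. Trace signals will be tabulated separately without an assigned cause, because abundance cannot distinguish extracellular DNA, rare carrier cells and laboratory contamination.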